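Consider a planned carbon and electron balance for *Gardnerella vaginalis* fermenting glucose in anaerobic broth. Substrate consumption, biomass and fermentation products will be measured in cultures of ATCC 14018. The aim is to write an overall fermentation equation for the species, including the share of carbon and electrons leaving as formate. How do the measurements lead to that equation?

Supernatant formate is what the medium supplied plus what the cultured strain released, so net secretion is

F = formate in culture − formate in uninoculated medium.

Let G be glucose consumed, in the same molar units. Glucose carries six carbons and 24 available electrons, while formate carries one and two. Relative to glucose, formate therefore accounts for

carbon share = F/(6G), and electron share = F/(12G).

Both shares inherit the strain dependence of F. For ATCC 14018, secretion is undetectable, so both are indistinguishable from zero. For UPII 315-A, they are positive. Since every strain conserves carbon and electrons, the type strain's balance could close perfectly while omitting a product that the species makes. Closure cannot test whether a strain is representative.

That requires a comparison. Incubate any candidate and UPII 315-A anaerobically in the chosen broth, in triplicate, for 48 h at 37°C. Because poor growth or a failed assay can also erase F, require good OD600 readings from both and formate from the control.

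Build the formate-containing equation from UPII 315-A, and attach that strain's name to its coefficients.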